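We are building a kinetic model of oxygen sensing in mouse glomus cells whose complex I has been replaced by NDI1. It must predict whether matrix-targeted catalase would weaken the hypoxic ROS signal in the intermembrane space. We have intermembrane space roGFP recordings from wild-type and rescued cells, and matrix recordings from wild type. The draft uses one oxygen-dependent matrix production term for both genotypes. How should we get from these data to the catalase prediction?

Record matrix roGFP in the rescued cells before fitting anything, because the shared term may have the wrong sign. The reason follows from the sources.

Write matrix production as P = D + N, where D comes from native dehydrogenases and N from matrix-facing NDI1. On entering hypoxia, ΔP = ΔD + ΔN.

Less oxygen makes ΔD negative. Wild type has no N, so its matrix ROS falls. Hypoxia also accumulates reduced ubiquinone, which is thought to stall NDI1 and increase its electron leak. When ΔN exceeds the magnitude of ΔD, ΔP becomes positive. Nothing in this argument requires complex I to be missing.

The intermembrane space receives both local ROS and any peroxide leaving the matrix. Either can increase its signal, so those recordings cannot separate the terms. Constrain them as follows.

1. Put matrix roGFP in wild-type and knockout cells, each with and without NDI1. Exclude GFP reporters, whose light distorts the ratio.
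2. Image each cell throughout baseline, hypoxia and reoxygenation. Compute background-corrected R = F400/F484 and ΔR = R(hypoxia) − R(baseline), using the period before oxygen returns.
3. Verify recovery, then test the probe with 0.1 mM hydrogen peroxide.
4. Compare signs by genotype, estimating magnitude and variance from pilot cells. Positive ΔR indicates net oxidation, although it is not itself a production rate.
5. Assign the active enzyme using NADH autofluorescence. In wild type, 1 µM rotenone raises NADH and prevents further hypoxic increase. With NDI1, that increase persists. Fit its kinetics separately, since it may be faster.

If rescued cells give positive ΔR, include a hypoxia-activated matrix source. The model can then predict that matrix catalase weakens their intermembrane space rise, an effect the draft would miss. Treat this as a hypothesis to test with catalase, because the reversal rests on sparse evidence and both leakage and diffusion are inferred. Oxygen sensing itself might survive, as NDI1 also restores NADH signaling.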